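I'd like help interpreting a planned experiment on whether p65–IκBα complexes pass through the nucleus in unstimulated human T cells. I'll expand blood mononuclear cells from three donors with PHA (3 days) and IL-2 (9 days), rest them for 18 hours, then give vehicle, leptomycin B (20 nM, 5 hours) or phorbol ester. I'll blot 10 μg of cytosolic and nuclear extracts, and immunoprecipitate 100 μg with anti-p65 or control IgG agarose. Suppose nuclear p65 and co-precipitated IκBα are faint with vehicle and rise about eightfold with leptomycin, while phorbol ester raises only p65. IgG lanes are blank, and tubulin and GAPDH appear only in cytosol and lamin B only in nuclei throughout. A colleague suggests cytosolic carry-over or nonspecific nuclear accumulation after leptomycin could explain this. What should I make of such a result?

Nuclear fractionation was largely worked out on cultured lines with ample cytoplasm, and it relies on the plasma membrane breaking while nuclei stay intact and shed their cytoplasm. Small resting lymphocytes can be awkward, but PHA and IL-2 produce larger blasts, and the markers show that separation worked here. For carry-over to explain the result, it would have to rise about eightfold specifically with leptomycin while bringing no detectable tubulin or GAPDH. Trace contamination could contribute to the faint vehicle signal, but that would make the true increase larger.

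Nonspecific accumulation is also a poor explanation. Leptomycin covalently blocks the export receptor CRM1 and does not generally make nuclei leaky, consistent with the markers remaining cytosolic. Many CRM1 cargoes will accumulate, but only because they enter the nucleus, which is the behaviour being tested. Blank IgG lanes also argue against sticking to the agarose.

A remaining possibility is that five hours of drug, or lingering stimulation, activates the cells. Conventional activation degrades IκBα and releases p65, as the phorbol ester pattern illustrates. Newly made IκBα could later bind nuclear p65, but the rest period and faint vehicle signal argue against much ongoing activation, and export blockade explains the joint rise without requiring a new stimulus.

The result would therefore support continuous passage of p65 and IκBα through the nucleus in these rested, previously expanded T cells, with CRM1-dependent export normally keeping the complex mostly cytoplasmic. Neither of the colleague's alternatives accounts for the pattern. The experiment does not distinguish entry as a preformed complex from separate entry followed by binding, and eightfold is a measure of accumulation rather than a transport rate, but the shuttling conclusion stands.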